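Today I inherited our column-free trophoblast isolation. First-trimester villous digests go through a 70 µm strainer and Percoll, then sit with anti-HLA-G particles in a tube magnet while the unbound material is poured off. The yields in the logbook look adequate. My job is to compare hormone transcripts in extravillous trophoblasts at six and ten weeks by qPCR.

Most people would give the tube another round in the magnet and lyse whatever stayed. But multinucleated syncytiotrophoblast fragments are weakly HLA-G-positive and may stay again, bringing enough hormone RNA to mimic an age difference. I need to separate by size. I will check each bound fraction under the microscope with Hoechst, spread it in a dish, and micropipette the small mononucleated cells away from the large fragments before lysis. Carryover with tube magnets is poorly documented, so I will count fragments before and after picking.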